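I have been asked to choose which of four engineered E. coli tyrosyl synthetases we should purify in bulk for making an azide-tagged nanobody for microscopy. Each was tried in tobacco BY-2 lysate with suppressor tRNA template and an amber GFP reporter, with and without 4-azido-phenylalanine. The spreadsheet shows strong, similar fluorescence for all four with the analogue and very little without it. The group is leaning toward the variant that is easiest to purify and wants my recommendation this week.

Choosing on convenience assumes that all four enzymes work, and these readings do not show that any of them does. BY-2 lysate can give suppression with this azide without added synthetase, apparently because host enzymes charge the tRNA. Four inactive variants could look just like this. I need to rank them by how far each rises above a reaction missing only the enzyme.

First, I will set up replicate complete reactions with 5 mM analogue, 50 nM PCR-generated tRNA template and 2 µM of each variant. I will use purified protein, since transferring lysate that is still expressing synthetase can wipe out most of the yield.

Second, I will put the synthetase-free reaction on the same plate, along with an analogue-free reaction for each variant, a template-free blank and GFP with no amber codon. Host charging rests on sparse fluorescence evidence, with no enzyme identified, so I cannot guess its size in our lysate.

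Third, I will subtract the blank throughout. Calling the complete signal C, the synthetase-free signal H and the reference R, I get total suppression as C/R, host-only suppression as H/R and each variant's gain as (C − H)/R. Only a reproducible gain earns a place in the ranking. It measures extra yield, and is neither a catalytic rate nor the share of product that variant charged, because both routes use the same tRNA and ribosomes.

Fourth, if C and H both approach R, good variants could be masked. I will then reduce the analogue or tRNA and titrate each enzyme, starting at zero.

Fifth, I will cross-check the variants that accept O-propargyl-tyrosine, giving that substrate its own omission controls.

Finally, I will verify the nanobody by click labeling or mass spectrometry, which reveals what went in but not which enzyme supplied it. If the lysate alone makes enough, with azide only at the intended site, we may not need a bulk purification at all.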